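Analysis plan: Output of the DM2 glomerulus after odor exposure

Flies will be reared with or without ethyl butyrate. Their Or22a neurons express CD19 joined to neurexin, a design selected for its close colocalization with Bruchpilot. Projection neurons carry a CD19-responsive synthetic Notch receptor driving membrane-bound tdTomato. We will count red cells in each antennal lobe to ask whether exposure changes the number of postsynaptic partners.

The ligand was chosen by colocalization alone. Neurexin fusions can mark other glomeruli's projection neurons despite such staining, probably through nonsynaptic contacts, which would inflate our counts. Before comparing rearing conditions, we will therefore test it beside neuronal synaptobrevin and syndecan fusions, which are likelier to be selective. For each, we will count labeled uniglomerular neurons with dendrites outside DM2 and reject any ligand that exceeds driverless background. Because results conflict across laboratories, this check in our own flies will decide which construct we use.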